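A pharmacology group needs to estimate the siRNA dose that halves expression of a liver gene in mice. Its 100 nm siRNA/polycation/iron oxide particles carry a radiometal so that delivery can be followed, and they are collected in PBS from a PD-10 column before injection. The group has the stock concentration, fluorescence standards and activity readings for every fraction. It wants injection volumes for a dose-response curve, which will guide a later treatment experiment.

A potency estimate inherits any error in dose, so begin by following the material. A mass M of particle-bound siRNA enters the column, and a fraction r is pooled in volume V. The pool's concentration is rM/V.

However, desalting into PBS can create micron-sized aggregates. If a mass fraction a aggregates, properly sized particles supply only (1 − a)rM/V. Assaying the pool also counts clumps that may stop in the lungs, potentially making the siRNA seem less potent. Light scattering cannot directly supply a, because it overweights large objects.

The solution is to remove that unknown physically. Pass the pool through a sterile 0.22 µm PVDF filter, planning on about 80% recovery, and measure the filtrate's concentration C against particle standards of known siRNA content. For dose D per kilogram and body mass W, it follows that injection volume is DW/C. Check that the largest volume is permitted, and fit knockdown against these doses.

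Improved liver delivery is reasoned rather than demonstrated. Verify recovery, siRNA retention and a single size population with nonradioactive metal beforehand.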